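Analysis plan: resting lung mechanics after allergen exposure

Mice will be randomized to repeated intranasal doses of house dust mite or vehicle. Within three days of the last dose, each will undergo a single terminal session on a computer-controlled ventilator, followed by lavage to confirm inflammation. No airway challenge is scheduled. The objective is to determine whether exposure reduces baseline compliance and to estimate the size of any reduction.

Degas the lungs before recording the primary outcome. After all other mechanics, ventilate the deeply anesthetized mouse with 100% oxygen for about five minutes and seal the airway for equally long. Ramp slowly to 40 cmH₂O, then down to −10. Compare groups on C = ΔV/ΔP, using a fixed deflation window near 3–7 cmH₂O.

This full-range value should drop by about a third. Oscillometry and partial loops shift by only a few percent, so their null results cannot establish normality. These expectations rest on female BALB/c mice from one laboratory, so confirm them in a pilot.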